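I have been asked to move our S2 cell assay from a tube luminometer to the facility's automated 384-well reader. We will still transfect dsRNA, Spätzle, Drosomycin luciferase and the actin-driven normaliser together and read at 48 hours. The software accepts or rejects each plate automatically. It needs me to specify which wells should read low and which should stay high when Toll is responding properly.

MyD88 is my low control. For the high one I am tempted by Relish, since it belongs to Imd on every diagram, but then the software would reject good plates. Spätzle-induced Drosomycin activity in these cells depends on Relish along with Dorsal, and a new reader will not alter that. I need something further up the Imd pathway, where the tested components are dispensable, so I will use Kenny. Dif would make a poor second low control because its knockdown leaves most induction.

Reports from other labs are mixed, so I will set the limits from a pilot plate covering MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny. I will express each reporter-to-normaliser ratio as a percentage of the induced GFP dsRNA ratio, with uninduced GFP marking full loss.

An inactive Kenny dsRNA would also read high. I must therefore see it suppress an Attacin A reporter after four hours of heat-killed E. coli. If it lowers the Spätzle response too, I will look for unintended Imd stimulation. Low Relish wells alone will not fail a plate.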